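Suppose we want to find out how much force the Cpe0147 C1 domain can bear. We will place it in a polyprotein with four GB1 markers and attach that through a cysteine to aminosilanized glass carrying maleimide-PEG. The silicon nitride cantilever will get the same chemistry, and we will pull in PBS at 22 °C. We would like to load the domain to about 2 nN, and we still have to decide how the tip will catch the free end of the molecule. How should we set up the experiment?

Most people would reach first for SpyTag and SpyCatcher, reasoning that a covalent connection must outlast a noncovalent one. But what you measure is the detachment of the whole tether. On these anchors, bench experience is that SpyTag/SpyCatcher pickup reaches a lower maximum force than the reversible Fgβ/SdrG handle, which you can expect to exceed 2 nN. Don't attach a number to that shortfall. The comparison isn't like-for-like, either, because the polyprotein and the tip protein also differ.

One possible explanation involves the anchors. Stretching can trigger ring hydrolysis, which strengthens a maleimide-thiol adduct. A reversible handle lets anchors be pulled again and again, whereas a covalent tether gets one pull and may break while they are still weak. It could also be that another link fails first, or that single-use pickup just gives fewer tethers. You can choose your handle without settling this.

So here is the procedure. First, and most important, put Fgβ on the polyprotein and SdrG on the tip. Second, do a pilot run at 1.6 μm/s and set your force range from what the tethers actually reach. Third, accept only single tethers with the full fingerprint, which here means four GB1 steps of about 18 nm each.

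Fourth, work out the loading rate, because faster pulling raises detachment forces. Multiply the retraction speed by the slope of force against piezo displacement just before rupture. If that slope were 100 pN/nm, then 1,600 nm/s would give you 160,000 pN/s.

Finally, watch your wording. If C1 never unfolds, you may call it stable only up to the forces those tethers reached. Any force you give away at the handle therefore comes straight out of your conclusion. For a target of 2 nN, we build with Fgβ/SdrG.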